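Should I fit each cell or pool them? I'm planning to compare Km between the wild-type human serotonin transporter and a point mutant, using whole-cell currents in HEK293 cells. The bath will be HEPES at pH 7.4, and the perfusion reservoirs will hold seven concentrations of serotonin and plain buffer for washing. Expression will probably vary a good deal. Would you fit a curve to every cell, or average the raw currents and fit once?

Fit each cell separately, so that strongly expressing cells don't dominate the result. Subtract the baseline, measure the steady current at each concentration, and fit I = Imax·[S]/(Km + [S]). Bracket the series with a reference concentration to catch rundown.

Before trusting such fits, it's worth asking what is being applied. High-affinity lipophilic amine substrates can give small currents and bell-shaped curves in these cells at pH 7.4. External pH 5.5 can restore saturation, but rebinding can still make their washout resemble slow release, so their decay needs a direct switch into saturating blocker. Results on this differ between labs, and anyone adding such a compound should check both effects and compare both pH values on their own rig.

Your only substrate is serotonin, for which pH 7.4 is the right condition. Your ordinary inspection of the traces, looking for a plateau and a return to baseline, is enough.

Keep the HEPES bath and buffer washes, and compare the per-cell Km values between wild type and mutant.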